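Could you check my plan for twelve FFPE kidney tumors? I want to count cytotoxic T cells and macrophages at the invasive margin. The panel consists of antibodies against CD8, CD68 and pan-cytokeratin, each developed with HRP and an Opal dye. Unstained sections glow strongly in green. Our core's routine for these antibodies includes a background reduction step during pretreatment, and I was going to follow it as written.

Follow the core's routine. The timing of background reduction becomes a concern when an alkaline peroxide photobleach is used with RNAscope. There, bleaching before hybridization impairs staining, probably by degrading the target RNA, so the bleach belongs after AMP3 and before the first HRP reagent.

Your three targets are proteins detected with antibodies, so your readout does not depend on intact RNA. Reduce the background during pretreatment, rinse well, and run the antibody and Opal cycles. Include your usual positive tissue and no-primary controls, then count the cells.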